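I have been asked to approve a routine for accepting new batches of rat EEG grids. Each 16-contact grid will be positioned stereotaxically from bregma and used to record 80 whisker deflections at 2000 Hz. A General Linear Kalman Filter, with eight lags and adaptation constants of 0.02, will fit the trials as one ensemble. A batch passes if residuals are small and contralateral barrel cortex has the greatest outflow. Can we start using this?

Inconsistent placement would be most people's first worry, but stereotaxic positioning takes care of that.

What holds my attention is that a verdict on the hardware passes through a fast-learning model with a huge number of unknowns. Such a model keeps rearranging itself to explain random variation, so it can return a poor answer from perfectly good measurements.

I count 16 × 16 × 8, or 2048, coefficients, all adapting faster because the trials are fitted together. Noise in them will appear as outflow from contacts that drive nothing, and barrel cortex may no longer stand out. Seeing small residuals, we would trust the model, blame the grids and send back a sound batch.

So I can't approve it yet. At this sampling rate, an ensemble fit with constants of 0.02 can miss a real driver, and residuals won't expose the failure. I will rewrite the routine to filter each deflection separately and then average squared partial directed coherence, keeping eight lags for delays up to 4 ms. The scoring window must allow for a somewhat later peak. Since the recommended settings rest on little data, I will first try constants of 0.02–0.05 on grids that we already trust. Barrel cortex's lead over the next contact, bootstrapped across rats, should have a 95% interval above zero before we judge any new batch with the single-trial routine.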